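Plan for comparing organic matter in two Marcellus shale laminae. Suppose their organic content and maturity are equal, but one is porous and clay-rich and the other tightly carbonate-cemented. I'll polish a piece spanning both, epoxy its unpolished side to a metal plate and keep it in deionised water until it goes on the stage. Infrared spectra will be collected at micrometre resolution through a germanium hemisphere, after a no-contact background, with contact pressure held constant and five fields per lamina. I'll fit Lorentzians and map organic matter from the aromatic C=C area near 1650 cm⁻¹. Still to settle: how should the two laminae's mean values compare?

Equal organic content and maturity should give similar aromatic absorption, provided the band being fitted belongs only to organic matter. Here it does not. Water has a strong H-O-H bending band near 1640 cm⁻¹, and the sample goes straight from soaking to the stage.

The germanium crystal probes roughly the top half micrometre at this wavenumber. Blotting would leave water in the pores and on the clays within that depth, and contact with the crystal will slow evaporation. The no-contact background contains none of this water, so it cannot cancel it. Lorentzian fitting will not reliably separate two broad, overlapping bands either.

The size of the effect matters because organic matter is a minor component with a fairly weak aromatic band, so even a few percent water could rival it. The error is also unequal: the porous, clay-rich lamina holds much more water than the cemented one. Constant pressure and five fields will only make that bias reproducible.

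I should store the piece dry, dry it further under vacuum with gentle warming, and measure under dry purge. I can follow the broad O-H stretch near 3400 cm⁻¹ to judge residual water, and cross-check the organic map against the aliphatic C-H bands at 2850 to 2930 cm⁻¹ if they are strong enough.

As planned, the clay-rich lamina will probably give the higher mean, falsely appearing richer in organic matter because it is wetter.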